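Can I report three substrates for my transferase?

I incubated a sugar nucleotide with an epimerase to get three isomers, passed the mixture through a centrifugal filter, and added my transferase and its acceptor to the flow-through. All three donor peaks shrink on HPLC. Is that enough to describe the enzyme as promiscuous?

Counting shrinking peaks is the usual approach, but it fails if epimerase gets through the filter. Traces can keep refilling the one true substrate from the others, draining all three.

Add fresh starting isomer to your flow-through, without transferase, and watch for epimerisation over the full assay time. Unspiked flow-through reveals nothing, because it is already at equilibrium. If activity remains, remove it another way and retest. Then repeat the assay and identify the products. Claim only isomers that give their own product when interconversion is excluded. Until then, report that at least one is accepted.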